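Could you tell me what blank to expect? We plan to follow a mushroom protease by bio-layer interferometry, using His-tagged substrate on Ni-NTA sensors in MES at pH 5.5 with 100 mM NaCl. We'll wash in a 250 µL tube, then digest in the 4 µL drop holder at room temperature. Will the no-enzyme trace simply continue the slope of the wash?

Probably not, because your sensor moves into far less liquid. Whatever a surface gives off has more influence when nothing carries it away. Some nickel glucose electrodes, for instance, fade with reuse, possibly because their own product clings to them.

Your retained material would be dissolved, and useful. Acid loosens the His tag, and protein that escapes in a drop probably stays close enough to reattach. Subtracting the wash slope would then understate digestion.

At this pH, substrate leaches by about 2.5% per minute in a tube, yet net loss essentially stops in a drop. That holds in high-salt acetate-phosphate, so treat a level blank in MES as a prediction to check. Keep a 60-second tube wash, add 30 seconds in a fresh 4 µL buffer drop to let the transfer shift settle, then replace it with protease. First substitute buffer for the enzyme, and confirm that the trace stays flat for your whole measurement.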